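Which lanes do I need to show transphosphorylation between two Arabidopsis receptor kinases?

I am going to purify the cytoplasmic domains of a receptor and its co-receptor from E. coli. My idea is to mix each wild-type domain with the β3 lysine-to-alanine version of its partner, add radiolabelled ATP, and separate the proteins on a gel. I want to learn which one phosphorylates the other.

The most important lanes contain each mutant without its partner, because assigning a direction requires an acceptor that cannot label itself. The substitution does not guarantee that. In a divergent Trypanosoma brucei DYRK, it leaves around half the normal activity in vitro, even though the mutant mimics a knockout in cells. Your domains may well be inactive, but motifs and family membership are not known to identify the exceptions.

For each domain, run mutant, wild type and a purification from empty-vector bacteria, scoring both self-labelling and a generic substrate. Load equal kinase as judged by blot, stop within the linear phase, and keep ATP as it will be in the mixtures.

A mutant that resembles the empty-vector sample, with wild type far stronger, is ready to use. If one is clearly active, purify it afresh together with catalytic-aspartate and activation-loop mutants. Persistent signal in all of them calls for a better purification.

Then set up the two reciprocal mixtures using only well-expressed acceptors that were near background alone.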